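When does a signal belong to the place being studied? A reporter applied to a cultured epithelial sheet may light up stray cells lying on top. Flow cytometry counts these as members, exaggerating delivery to the sheet. Any method that erases position can credit a structure with its neighbour's signal.

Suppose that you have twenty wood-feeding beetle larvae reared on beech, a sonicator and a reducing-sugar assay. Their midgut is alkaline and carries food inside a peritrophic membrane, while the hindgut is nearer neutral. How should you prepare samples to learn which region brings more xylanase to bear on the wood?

Grinding whole segments would erase position too.

| Culture | Gut |
|---|---|
| Cells within the sheet | Enzymes in the lumen |
| Overlying cells | Enzymes in the wall |
| Dissociation for cytometry | Homogenization |

Which region gains must be measured. In one beetle it is the midgut, where about 80% of activity stays with tissue and probably never touches wood, enough to hide the hindgut's lead.

Assay contents and walls separately, using dissection where the cell biologist would use imaging. Slit each segment and any peritrophic membrane in 100 µL of cold buffer at the local pH. Rinse gently, keeping every particle, and remove the wall before sonicating. Spin, extract the pellet with mild detergent, and compare regions by their summed soluble and particle-bound luminal activity.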